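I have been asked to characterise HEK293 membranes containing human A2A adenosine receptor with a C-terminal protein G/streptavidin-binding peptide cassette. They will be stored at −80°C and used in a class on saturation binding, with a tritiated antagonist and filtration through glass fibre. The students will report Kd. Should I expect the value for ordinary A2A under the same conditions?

This is a fusion standing in for a native protein, and a large addition can block whichever contacts lie near it. Here it shares the cytoplasmic side with Gs. Probably for that reason, it reduces agonist potency for cAMP about 20-fold, long tail notwithstanding. For signalling work I would want it on the short N-terminus, which tolerates it without a signal peptide.

To mislead this class, however, the cassette would have to change antagonist affinity, and on this receptor it does not. The signalling defect can be fully present without entering the quantity that the students calculate. I will use the membranes as supplied, with no recloning or cAMP tests. We will span the expected Kd with radioligand, subtract nonspecific binding and fit a single site, and I expect the wild-type value.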